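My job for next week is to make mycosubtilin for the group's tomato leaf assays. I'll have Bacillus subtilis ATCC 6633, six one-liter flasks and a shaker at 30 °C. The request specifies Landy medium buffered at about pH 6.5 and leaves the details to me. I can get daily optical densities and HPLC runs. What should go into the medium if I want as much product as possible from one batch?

On pKa alone I'd take MES off the shelf, and that would cost me most of the batch. With this strain and medium, 100 mM MES yields only about a sixth of what 100 mM MOPS does. Correcting the pH by hand wouldn't remove the problem, because the reagent depresses production even when pH never moves. Whether every lot does this is an open question, but I have no reason to gamble on our bottle.

So I'll weigh out 20.9 g of MOPS free acid per liter and adjust to 6.5, which is more productive than starting at 7.0. I should expect nearly a unit of drift. That's a little more than MES would allow, and well worth accepting.

I also need separate numbers for mycosubtilin and surfactin, continuing past day two. The mycosubtilin should hold up in stationary phase, but surfactin rises sharply around then and could become the larger component.

All six flasks get MOPS at pH 6.5, and I'll choose the harvest from those two curves.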